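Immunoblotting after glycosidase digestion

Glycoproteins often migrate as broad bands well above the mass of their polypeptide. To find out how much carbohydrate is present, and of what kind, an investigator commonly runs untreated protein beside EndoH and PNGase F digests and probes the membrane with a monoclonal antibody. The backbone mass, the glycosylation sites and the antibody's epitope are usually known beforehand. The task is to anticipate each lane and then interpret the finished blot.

Mark the glycosylation sites across the whole epitope, and plan for a weak or empty PNGase F lane if an occupied site falls among the contact residues. Keep that expectation until the antibody has been shown to bind digested protein.

Stripping sugars might seem certain to improve access, but PNGase F also changes each glycosylated asparagine into negatively charged aspartate. Even an antibody that needs neither the sugar nor that side chain may be disturbed by a new charge next to its contacts. Support for this is narrow, and the mechanism is only plausible. Binding assays with the two peptide variants can test it.

Consider EndoH separately. It retains the asparagine and one sugar, so detection may survive. Mixed glycans can yield a smear, while complex glycans barely shift.

Accompany the blot with a total-protein stain, an enzyme-only lane and a duplicate blot against a remote epitope. Protein seen by both stain and duplicate has simply escaped the first antibody. Two blank blots call for a transfer check, and a missing stained band as well suggests protein loss. Polyclonal sera are much less vulnerable.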